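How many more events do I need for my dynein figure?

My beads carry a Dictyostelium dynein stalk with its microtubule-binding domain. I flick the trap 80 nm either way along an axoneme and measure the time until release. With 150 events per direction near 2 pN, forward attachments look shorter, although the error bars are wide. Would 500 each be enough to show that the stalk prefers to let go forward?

More flicks won't settle it, because sudden loading can itself make forward release faster. That is documented for only one fragment, with the cause unconfirmed, so check your batch using slow ramps.

Keep the trap still and sweep the stage to load at 5–6 pN/s. Using only attachments formed at zero force, calculate k(F) = r(F)p(F)/S(F) from the measured loading rate, rupture-force density and surviving fraction, respectively. Compare this with your existing rates in each direction. Attribute the preference to the stalk only if it also appears under ramps.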